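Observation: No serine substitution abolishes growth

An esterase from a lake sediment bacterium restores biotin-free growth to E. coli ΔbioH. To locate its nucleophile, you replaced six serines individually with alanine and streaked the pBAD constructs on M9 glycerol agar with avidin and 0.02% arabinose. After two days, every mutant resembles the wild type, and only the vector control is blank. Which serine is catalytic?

Repeat the streaks with the arabinose left out, keeping induced and biotin-supplemented plates for comparison. A few hundred biotin molecules satisfy a cell, so even a nucleophile mutant can sometimes complement when overproduced. Trust the uninduced plate if the wild type thrives and the vector stays blank. Should the wild type fail, use the lowest arabinose dose that restores it. Growth only upon induction is consistent with losing the catalytic serine. Instability can look identical, so check the purified candidate's folding and assay it against the wild type at 3 to 100 nM.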